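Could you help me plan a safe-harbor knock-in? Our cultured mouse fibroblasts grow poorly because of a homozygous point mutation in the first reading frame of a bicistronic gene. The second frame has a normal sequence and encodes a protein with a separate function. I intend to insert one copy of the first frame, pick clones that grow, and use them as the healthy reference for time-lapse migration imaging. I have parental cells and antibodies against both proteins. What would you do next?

Two proteins made from one mRNA can both decline after a mutation in either frame, potentially through changes in RNA stability or translation. Separate functions offer no protection. Your clones might recover enough to grow while remaining short of the second protein, and any resulting slowness would become your definition of normal migration.

1. Change the donor to include both intact frames with their natural spacing. This is the most important decision. Use a promoter known to rescue, or validate yours.
2. Keep your original donor as a diagnostic comparison at the same site.
3. Blot the second protein in independent lysates from parental, mutant and both rescued lines. Normalize to the loading control, then divide by the parental value. If only the complete donor corrects a shortage, the mutation affects both products.
4. Compare migration with parental cells before choosing a reference.
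5. Address overdose by comparing zero, one and two cassette copies in parental cells, with matched insertion-site controls.

The evidence for this effect comes from one Drosophila allele, with the mechanism unresolved. Your blots will show whether it applies here.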